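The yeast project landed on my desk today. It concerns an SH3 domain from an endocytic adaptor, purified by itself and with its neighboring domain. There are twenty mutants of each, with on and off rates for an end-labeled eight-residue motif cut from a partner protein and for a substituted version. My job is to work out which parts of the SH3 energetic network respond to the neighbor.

Subtracting the maps would be quick, but it would describe only complexes with this little labeled motif. Restoring the partner's flanks could erase strong distant couplings and bring the maps together without much change in affinity. Mutating another motif position wouldn't reveal that.

So my first purchase is a longer native peptide, with and without the same substitution. I'll run the interesting mutants and a few quiet ones in both constructs.

Each Kd will be koff/kon from a single conformation, with the phase recorded. I'll compute RT ln[(Kp × Kl)/(Kw × Kpl)], with the single mutants on top and the wild-type pair and double mutant below, so negative means extra weakening. Then I'll take two-domain minus isolated at each length, with replicates and propagated errors, distrusting anything under roughly 0.2–0.3 kcal/mol.

Differences that survive can be credited to the neighbor for these ligands. The rest get reported as specific to one complex, with length and dye position still confounded. There is too little evidence to predict how an SH3 domain will behave, so I need the measurement.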